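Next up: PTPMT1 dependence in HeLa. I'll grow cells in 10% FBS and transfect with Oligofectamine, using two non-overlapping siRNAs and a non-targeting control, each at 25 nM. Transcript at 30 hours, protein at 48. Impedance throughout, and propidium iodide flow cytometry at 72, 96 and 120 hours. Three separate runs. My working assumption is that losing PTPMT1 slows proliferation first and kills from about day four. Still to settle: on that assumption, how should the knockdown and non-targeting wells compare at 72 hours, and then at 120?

At 72 hours, both knockdowns should have fewer cells and a lower, shallower impedance curve than the non-targeting wells, with PI-positive fractions still close to control. At 120 hours, the impedance gap should be wider, with knockdown curves flat or falling, and PI positivity should be clearly above control. Non-targeting wells should be dense, perhaps at a plateau, and mostly viable.

The timing follows from the assumption. Transcript should be down at 30 hours and protein by about 48, so at 72 hours the cells will have had only a day or so with little PTPMT1. HeLa cells double roughly daily, so slower division over that interval gives a modest deficit, probably under twofold. Impedance reflects attached cell coverage and will register this, whereas PI enters only cells with damaged membranes and will not flag slow growers. Death should begin to show at 96 hours and be well established by 120, when rounding and detachment also pull impedance down. I'll pool floating and attached cells for flow so that the dead ones are counted.

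Could transfection plus five days in culture produce this pattern by itself? It may slow growth a little and raise background PI staining late on, but the non-targeting wells get the same Oligofectamine, the same modest 25 nM dose and the same time in culture, so that cost is already in the baseline. Any crowding or medium depletion will be greater in the faster-growing controls, which would tend to narrow the gap. Toxicity peculiar to one sequence is unlikely to be reproduced by a second, non-overlapping siRNA.

The design stands. I'll compare each siRNA with the time-matched non-targeting control within each of the three runs, expecting fewer but living cells at 72 hours, and far fewer cells with substantial death at 120.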